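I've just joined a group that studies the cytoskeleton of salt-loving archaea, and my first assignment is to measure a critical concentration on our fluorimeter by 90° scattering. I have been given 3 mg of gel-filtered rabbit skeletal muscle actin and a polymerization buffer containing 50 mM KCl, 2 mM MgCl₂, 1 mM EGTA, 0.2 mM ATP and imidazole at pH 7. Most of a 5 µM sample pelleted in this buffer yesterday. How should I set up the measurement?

Use a standard dilution series. Polymer that pellets but needs PEG to show up optically is a concern with haloarchaeal actins in molar salt. Your sample is muscle actin in 50 mM KCl, where it forms long filaments that scatter readily, so no crowding agent is called for. Polymerize a stock, dilute it to between 0.025 and 3 µM with several points at the low end, and leave the samples until their readings stop changing. Subtract the buffer signal and find where the rising line meets the baseline. Expect roughly 0.1 to 0.2 µM.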